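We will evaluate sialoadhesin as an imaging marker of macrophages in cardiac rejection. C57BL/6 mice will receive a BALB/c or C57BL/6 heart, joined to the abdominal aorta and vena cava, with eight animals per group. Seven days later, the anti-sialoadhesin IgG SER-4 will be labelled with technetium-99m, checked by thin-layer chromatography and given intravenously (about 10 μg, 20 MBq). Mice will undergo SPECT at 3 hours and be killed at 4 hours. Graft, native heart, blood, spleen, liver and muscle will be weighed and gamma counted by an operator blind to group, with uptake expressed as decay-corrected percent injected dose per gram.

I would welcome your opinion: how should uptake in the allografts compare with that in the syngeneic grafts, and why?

By day seven, a fully mismatched BALB/c heart in a C57BL/6 recipient should be in advanced acute rejection, with a dense infiltrate that includes sialoadhesin-positive macrophages. Syngeneic grafts undergo the same surgery and ischaemia but should contain far fewer of these cells, making them the appropriate comparator.

With an intact IgG measured at four hours, one must ask how much of the signal is simply blood. However, 10 μg is a small dose, and abundant, accessible sialoadhesin in spleen, liver and marrow should draw much of it out of the circulation. Blood also makes up only roughly a tenth of heart weight, and the blood and native-heart counts will show how much it could contribute.

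Leaky vessels in the rejecting graft will admit some IgG nonspecifically. Falling blood levels should limit this, and it would add to the allograft excess, so it does not threaten the predicted direction. Assigning an exact share of that excess to sialoadhesin binding would require a labelled isotype control or a blocking dose.

Provided the grafts remain perfused, I expect higher percent injected dose per gram and higher graft-to-blood ratios in allografts than in syngeneic grafts, because rejection recruits more macrophages bearing the target. Native hearts should be low in both groups, while spleen and liver should be prominent in both.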